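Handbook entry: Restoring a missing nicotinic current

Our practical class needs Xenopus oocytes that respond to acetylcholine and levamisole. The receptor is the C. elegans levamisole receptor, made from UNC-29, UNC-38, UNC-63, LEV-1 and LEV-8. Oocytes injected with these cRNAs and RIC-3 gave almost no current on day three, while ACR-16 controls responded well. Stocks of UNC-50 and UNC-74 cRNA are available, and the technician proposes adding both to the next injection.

Add both, as proposed. Helpers need individual screening when untested candidates are being tried on a poorly expressing homomer, where a pool can mask a useful member. These five subunits form a heteromeric levamisole receptor whose helper set is already established. It needs RIC-3, UNC-50 and UNC-74 together for robust expression, and the first injection lacked two of them.

1. Check all eight cRNAs for integrity and concentration. One degraded subunit or helper transcript can remove most of the current.
2. Combine the five subunit cRNAs and three helper cRNAs at equal concentrations, using the lab's usual dose for this receptor. A single master mix gives every oocyte the same proportions.
3. Inject healthy, defolliculated oocytes with a consistent volume. Prepare spares, because some cells will deteriorate before the class.
4. Inject a separate group with ACR-16 and RIC-3, and set aside some uninjected cells. These show whether the batch expresses well and whether it has background responses.
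5. Incubate under the usual conditions for about three days, changing the medium and removing damaged cells daily. The receptor needs time to assemble and reach the surface.
6. Voltage-clamp a sample from each group on the same day and apply 100 µM acetylcholine. Wash until the baseline recovers, then apply 100 µM levamisole. Responses to both support expression of the intended receptor.
7. If the current is still weak and ACR-16 works, check for an omitted or degraded transcript and remake the complete mix. If both receptors fail, check the oocytes, solutions and rig. Keep all three helpers during troubleshooting, since leaving one out is expected to reduce the current.
8. Once responses are reliable, record the cRNA lots and use the same eight-component mix for the class, so that students work with a preparation you have checked.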